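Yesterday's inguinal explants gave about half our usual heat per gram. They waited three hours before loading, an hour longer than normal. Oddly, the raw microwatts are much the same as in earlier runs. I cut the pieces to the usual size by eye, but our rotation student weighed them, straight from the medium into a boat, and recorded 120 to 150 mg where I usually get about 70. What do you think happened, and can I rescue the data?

Almost certainly, medium was weighed along with the tissue. The same microwatts divided by twice the weight gives exactly your halving, and normal raw heat argues against the extra hour mattering much.

How you rescue it depends on what you kept:

1. If you still have the pieces, blot and reweigh them your usual way. About 70 mg confirms it, and you can recalculate, allowing that incubation or freezing shifts weights a little.
2. If you have lysates, normalise to protein or DNA, provided you can do the same for earlier runs.
3. If nothing remains, report microwatts per explant, or use 70 mg as a clearly labelled estimate. Responses relative to each piece's own baseline remain valid, but leave this run out of pooled per gram results because carryover varies between pieces.

For a quick check, have the student weigh a few spare pieces exactly as yesterday, then blot and reweigh them yourself. An extra 50 to 80 mg is only a drop or two. If blotting doesn't remove the difference, check the tare. Only if yesterday's pieces really were heavier would I suspect oxygen limitation or the delay.

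Next time, write a fixed blot into the protocol, such as two seconds per side on lint-free tissue, and weigh into a tared tube of medium.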